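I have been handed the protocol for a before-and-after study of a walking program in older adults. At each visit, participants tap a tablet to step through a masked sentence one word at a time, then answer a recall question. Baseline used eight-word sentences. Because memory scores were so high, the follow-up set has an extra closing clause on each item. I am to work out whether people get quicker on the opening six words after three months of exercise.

Early words can take around 25% less time when a masked sentence is longer, even with recall required. Our follow-up could therefore look like an exercise benefit if walking did nothing. Using people as their own controls will not help, since length changes with visit.

I will keep eight-word items for the follow-up comparison and put the extended ones in a separate block afterward. Practice still calls for a non-walking control group. I cannot simply subtract 25%, because that figure is unverified for repeat visits. Checking it would require randomizing length.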